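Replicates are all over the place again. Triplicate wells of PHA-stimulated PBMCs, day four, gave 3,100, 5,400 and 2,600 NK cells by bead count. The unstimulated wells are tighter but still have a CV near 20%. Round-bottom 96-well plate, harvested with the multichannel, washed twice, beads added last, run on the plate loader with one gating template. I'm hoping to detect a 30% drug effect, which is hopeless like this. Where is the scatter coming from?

My best bet is the harvest and washes, with PHA clumping making things worse. Your stimulated CV is about 40%, while counting error on a few thousand events would be only about 2%. PHA agglutinates cells, so each well loses a different share to clumps and the singlet gate. Adding beads last leaves all the wash losses uncorrected, which probably explains much of the unstimulated 20% too.

I'd switch to staining in the culture plate without washing. Add EDTA to about 2 to 5 mM, leave for ten minutes, and pipette 15 to 20 times, checking under the microscope that the clumps have dispersed. Add antibodies and a no-wash viability dye such as 7-AAD, then dilute and add well-vortexed beads by reverse pipetting. If you must wash, put the beads in first, although cells and beads won't pellet identically. DNase helps stringy samples, but use it before EDTA because it needs divalent cations.

Next I'd suspect settling on the loader. Turn on mixing before each well, collect at least 2,000 bead events, and plot bead counts against run order and time. Also check that your template includes the blasts. Uneven seeding and evaporation come after that, so remix the reservoir often and fill the outer wells with PBS.

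To locate the problem in one run, pool a dozen stimulated wells and disperse them thoroughly. Split half into six wells before washing. Wash and stain the other half in bulk, add beads, and split it into six just before acquisition. Scatter in that last set implicates the loader, while scatter only in the first implicates washing. If both are tight, look to harvesting or the cultures themselves.

Aim for a CV near 10%, where four to six wells per condition should comfortably show a 30% effect within a donor, then confirm across paired donors. If the clumps won't disperse, try soluble anti-CD3 plus anti-CD28, provided that suits your drug question.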